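An autophagy researcher would naturally assume that bafilomycin, which blocks the final step of cellular recycling, leaves the first steps alone. In fact, routine doses raise an initiation signal in fed cells, probably through oxidative stress, so the response to starvation can look too small.

A microbiologist may equally trust Congo red merely to stain secreted polysaccharide. It can also inhibit bacteria with defective envelopes, leaving less to stain and suggesting poor production. In each field, an underwhelming result can be the work of the assay reagent.

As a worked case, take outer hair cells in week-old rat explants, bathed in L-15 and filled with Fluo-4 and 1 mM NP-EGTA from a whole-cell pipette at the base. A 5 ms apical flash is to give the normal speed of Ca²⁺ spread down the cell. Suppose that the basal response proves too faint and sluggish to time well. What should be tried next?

Before adding more of any reagent that touches the process being measured, ask whether it is causing the shortfall. NP-EGTA is the counterpart of the drug and the stain, since it captures Ca²⁺ as well as releasing it. The pipette replaces native buffers with an endless supply of unphotolysed cage, which probably absorbs the approaching signal. Extra cage could worsen matters, and a stronger flash would leave that supply in place. The reported speed could be a third of that in intact cells.

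A reagent-free sample is impossible here, so change the route of delivery and leave the cells unpatched. Dilute 4 mM DMSO stocks of NP-EGTA AM and Fluo-4 AM to 20 µM each in DMEM with 250 µM sulfinpyrazone. Load for 40 minutes at 37°C, rinse three times in L-15, and image immediately. Begin again at 5 ms, lengthening the flash only until the base responds.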